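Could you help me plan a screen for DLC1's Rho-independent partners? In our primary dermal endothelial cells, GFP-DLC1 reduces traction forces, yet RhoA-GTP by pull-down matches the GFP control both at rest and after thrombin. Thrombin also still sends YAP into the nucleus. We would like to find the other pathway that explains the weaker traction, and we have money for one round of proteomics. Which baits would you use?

Hold the proteomics budget until you have tested Rho at the basal membrane. DLC1 can block activation there without changing an endothelial pull-down, and YAP can enter the nucleus despite an active GAP. Rho remains a candidate.

First, pair low levels of the Rho-GTP relocation sensor dT-2xrGBD with GFP, wild-type DLC1 or GAP-dead R677E. Seed matched cultures on fibronectin-coated coverslips.

Next, isolate the basal signal by total internal reflection fluorescence (TIRF) microscopy. Collect an image every 10 seconds, allowing 3 minutes before thrombin and 12 afterward. Monitor footprints, with vehicle and inert membrane marker controls for retraction.

Then normalize each cell's background-subtracted mean to its own prestimulus average and compare at 2 minutes. Do at least three independent runs, sized from a pilot because existing evidence is limited.

If only wild type fails to recruit the sensor, DLC1 is inhibiting Rho locally, and your screen loses its premise. These normalized traces cannot explain resting traction, so also compare traction and phospho-cofilin across all three constructs. Choose baits if a phenotype persists without GAP activity.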